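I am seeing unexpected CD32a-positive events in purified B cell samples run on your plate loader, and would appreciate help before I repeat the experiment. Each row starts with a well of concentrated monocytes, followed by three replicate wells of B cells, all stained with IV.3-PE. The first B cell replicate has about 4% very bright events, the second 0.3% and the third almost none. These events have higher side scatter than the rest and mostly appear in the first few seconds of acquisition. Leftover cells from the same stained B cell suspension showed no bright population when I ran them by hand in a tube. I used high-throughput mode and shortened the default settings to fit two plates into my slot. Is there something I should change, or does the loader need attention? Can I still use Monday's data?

This looks like monocyte carryover, given the decline across replicates, higher side scatter and clean manual tube. The shortened settings are the likely cause, so the loader probably doesn't need servicing.

Restore the default wash settings or use standard mode. Run B cells first, dilute the monocytes, and put two buffer wells after them. To check, run monocytes followed by three buffer wells. If carryover still exceeds the loader's specification, clean the probe and lines, then contact us for service if it persists.

Monday's data are probably usable. Rely on the third replicates, and recover the others if excluding the first few seconds and high side scatter events brings them into agreement. Apply the same gates throughout and document them. Repeat any measurement of rare CD32a-positive B cells, since residual carryover could mimic them.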